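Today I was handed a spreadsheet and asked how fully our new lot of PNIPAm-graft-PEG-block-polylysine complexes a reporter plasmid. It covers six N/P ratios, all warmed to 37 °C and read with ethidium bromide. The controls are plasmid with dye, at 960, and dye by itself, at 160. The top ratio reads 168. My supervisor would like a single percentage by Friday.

My first pass gives 8/800, or 1% remaining fluorescence. But that treats 160 as the floor in wells full of polymer, and nothing here tests that. These copolymers can cut ethidium's signal by about a quarter in the absence of DNA. If ours does, the floor is 120 and the remainder is 48/800, or 6%. I could be understating accessibility sixfold.

I can't borrow that quarter as a correction, because the evidence behind it is slim. For now I'll offer roughly 1 to 6%, clearly marked as provisional.

What I mainly need is a repeat plate with six extra blanks, each holding dye and the polymer concentration for one ratio. They must share the samples' buffer, incubation and warming. I'll subtract each blank from its own sample, divide by the gap between the plasmid and dye-only controls, and multiply by 100.

Afterward I'll see whether the curve flattens and run a gel to check binding. Friday's number will be an approximate dye accessibility, since polymer attached to DNA may not quench as free polymer does.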